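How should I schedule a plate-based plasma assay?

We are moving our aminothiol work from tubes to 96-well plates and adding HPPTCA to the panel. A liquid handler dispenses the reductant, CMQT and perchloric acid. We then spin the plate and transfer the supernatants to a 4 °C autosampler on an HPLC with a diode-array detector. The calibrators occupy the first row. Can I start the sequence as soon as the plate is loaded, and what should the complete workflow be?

Add a five-hour room-temperature pause after the acid. Cysteine is labelled in minutes, but HPPTCA reacts with leftover CMQT only slowly after acidification, probably as its ring opens. Its peak climbs for about five hours and then holds for at least 48, while cysteine looks fine throughout. Starting immediately would leave your calibrators underdeveloped and inflate later wells, and you cannot count on the reaction finishing in a cold tray.

1. Spike pooled plasma with 1–100 µM HPPTCA for calibration, and include unspiked pool. Keep the stock dark at 4 °C for no more than four hours.
2. In each well, combine 50 µL plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes.
3. Dispense 10 µL of 0.1 M CMQT and allow five minutes.
4. Mix in 10 µL of 3 M perchloric acid, seal, and **park the plate at room temperature for five hours**. Avoid cooling, neutralization and any cleanup that removes CMQT.
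5. Spin at 12,000 × g for ten minutes at 4 °C, transferring to tubes if your plate or rotor is not rated for that. Supernatants can queue at room temperature.
6. Run a C18 column with 0.1 M trichloroacetic acid at pH 1.7 and 11–40% acetonitrile over eight minutes, reading at 355 nm. HPPTCA precedes the aminothiols.
7. Calibrate by peak height after subtracting the pool's own signal. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.

Before committing a plate, follow one pooled preparation hourly and again the next day, because these timings come from a single laboratory. Also check that cysteine, cystine and pyridoxal phosphate individually give nothing at the HPPTCA position. Pretreating plasma ultrafiltrate with sodium hydroxide should abolish the peak and increase cysteine.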